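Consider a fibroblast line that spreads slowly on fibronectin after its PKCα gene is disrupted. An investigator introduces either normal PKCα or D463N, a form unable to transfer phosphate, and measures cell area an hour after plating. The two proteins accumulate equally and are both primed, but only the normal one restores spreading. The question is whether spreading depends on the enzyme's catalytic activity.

One failed rescue cannot settle this question, because a substitution can remove conformation-dependent functions while sparing folding and priming. Despite looking conservative, D463N reduces ATP affinity more than a thousandfold and changes cellular regulation. D463H also abolishes catalysis, but costs about a hundredfold in affinity and tends to preserve or heighten wild-type behavior.

A sound design therefore compares both mutants with wild type and empty vector at matched protein levels. Measure ATP and ADP affinities by titration, then approximate ATP occupancy as [ATP]/([ATP] + Kd). Assess regulation through dephosphorylation, degradation, and solubility in 1% Triton X-100 following 0, 4, and 24 hours with 500 nM PMA. The mutant that tracks wild type is the more informative. This check is essential in each new cell type, since results across laboratories are inconsistent.

Spreading with either mutant shows that catalysis is dispensable in that setting, although gain of function by D463H should be examined at endogenous expression. If neither works despite near-normal regulation of one, a catalytic requirement becomes more credible. Acute inhibition provides corroboration, with the qualification that ATP-competitive inhibitors also reshape kinases.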